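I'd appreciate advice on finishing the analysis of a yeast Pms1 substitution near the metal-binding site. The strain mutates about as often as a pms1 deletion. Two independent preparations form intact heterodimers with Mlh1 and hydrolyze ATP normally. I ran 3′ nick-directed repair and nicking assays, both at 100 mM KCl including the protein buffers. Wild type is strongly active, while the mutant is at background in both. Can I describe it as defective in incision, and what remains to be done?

The usual first move is to replicate the comparison in your present buffer and report a loss of function, and that is right here.

A single buffer becomes misleading when a mutant looks proficient. Around 100 mM KCl, weak endonuclease activation can pass for normal, so a passing mutant needs comparison at a higher total, such as 140 mM, in both assays. Your mutant already fails at 100 mM, your assays are matched, and the strain agrees. There is no apparent activity for higher salt to challenge.

Finish the work as follows.

1. Keep the current recipe, continuing to balance storage buffer so that every tube has the same total salt.
2. Include wild type, both mutant preparations and a reaction without Mlh1-Pms1. The last supplies your background. Keep Exo1 low enough that it shows little repair, typically starting near 0.2 nM for 5 nM DNA.
3. Give DNA, Msh2-Msh6, Mlh1-Pms1, PCNA and RFC ten minutes together at 30 °C in ATP, 4–5 mM magnesium and 0.5 mM manganese. Add the rest of the system and score repair after two hours.
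4. For incision, exclude Exo1, RPA and polymerase. Stop after thirty minutes, separate the strands on a denaturing gel, and probe the one that carried the nick.
5. Collect at least three independent experiments and calculate (mutant − background)/(wild type − background). Give the spread, and state the detection limit if the mutant remains indistinguishable from background.

You can then write that the protein supports no detectable incision or 3′ nick-directed repair at 100 mM KCl, consistent with its mutator phenotype. Normal dimerization and ATP hydrolysis in independent preparations argue against gross misfolding. These assays do not distinguish failed catalysis from failed activation, however, so present impaired metal binding as a hypothesis unless you measure it.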